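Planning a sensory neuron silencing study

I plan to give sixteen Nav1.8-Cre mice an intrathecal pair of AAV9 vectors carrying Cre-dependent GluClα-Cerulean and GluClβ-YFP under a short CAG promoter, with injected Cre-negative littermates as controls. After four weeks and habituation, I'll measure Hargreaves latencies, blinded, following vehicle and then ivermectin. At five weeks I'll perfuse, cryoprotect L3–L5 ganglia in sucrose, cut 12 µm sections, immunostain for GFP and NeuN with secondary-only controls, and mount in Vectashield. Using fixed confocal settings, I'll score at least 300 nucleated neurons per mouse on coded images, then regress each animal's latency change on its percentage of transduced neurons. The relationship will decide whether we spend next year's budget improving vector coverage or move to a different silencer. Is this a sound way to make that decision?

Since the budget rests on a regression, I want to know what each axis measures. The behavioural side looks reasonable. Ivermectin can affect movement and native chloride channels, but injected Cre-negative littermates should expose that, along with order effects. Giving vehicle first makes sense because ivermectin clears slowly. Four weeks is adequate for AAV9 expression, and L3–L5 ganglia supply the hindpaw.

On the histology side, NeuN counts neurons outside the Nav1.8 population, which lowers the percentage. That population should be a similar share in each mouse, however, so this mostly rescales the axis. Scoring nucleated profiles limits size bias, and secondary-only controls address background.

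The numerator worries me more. It assumes that every transduced neuron stains visibly. That feels safe because CAG is a strong promoter and anti-GFP routinely rescues dim reporters. But does that confidence, earned largely with soluble GFP, extend to a tag on a membrane channel?

Principles cannot settle this. It is experimental evidence on intrathecal tagged GluCl, still sparse, that suggests the signal can remain too weak to score, even after five weeks and antibody staining. The percentages would probably be too low and sensitive to threshold, so a weak relationship could lead us to abandon a working silencer.

I would make RNAscope for the tags' mRNA the primary count, since it does not depend on protein abundance. Use an eGFP probe, which detects either tag, and score 300 or more neurons per mouse against the negative-probe mean plus two standard deviations. Staining a neighbouring section will reveal what the antibody misses, but the regression should use the hybridisation counts.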